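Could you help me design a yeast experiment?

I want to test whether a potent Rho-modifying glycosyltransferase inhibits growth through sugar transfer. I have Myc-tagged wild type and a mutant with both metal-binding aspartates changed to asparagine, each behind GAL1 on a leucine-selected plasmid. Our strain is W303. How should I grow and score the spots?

Start from the fact that neither repression nor a small mutation guarantees zero activity. Leftovers can have large effects when they are overproduced or amplified. An overexpressed adrenaline receptor labelled "uncoupled", for instance, still gives a substantial calcium signal, probably because very little working receptor is needed.

Your induced mutant could be just as deceptive, stopping growth and persuading you that sugar transfer is irrelevant. Meanwhile, a few wild-type molecules could modify many Rho proteins.

With enzymes like yours, wild type can inhibit on glucose, probably through leaky expression, and both forms can block growth on galactose. Treat the plates as low and high doses. Grow fresh transformants in selective glucose, adjust to an OD600 of 1.0, and spot 4 µL of fivefold dilutions on both sugars, including empty vector. After three to five days at 30°C, read glucose first. If only wild type suffers there, that supports catalytic dependence, even if both fail on galactose. If both grow normally there, use the galactose comparison.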